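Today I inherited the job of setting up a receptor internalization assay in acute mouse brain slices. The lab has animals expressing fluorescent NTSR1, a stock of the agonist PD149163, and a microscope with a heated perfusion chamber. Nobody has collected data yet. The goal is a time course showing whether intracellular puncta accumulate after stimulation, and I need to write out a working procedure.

My first thought was to recover slices normally, but cutting probably releases the tissue's own neurotensin. Receptors could internalize while the slices wait, leaving me a spotty baseline and a muted response. The key is to keep them in a reversible antagonist until imaging. Carryover sounds worrying, but a high agonist concentration still gives clear internalization.

1. I will cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. I will recover them in that solution plus 1 μM SR48692 for 30 minutes at 33 °C, then hold them at room temperature. The antagonist must be present throughout holding. Starting it at recovery is sensible, though the best timing is unknown.
3. At the microscope, I will transfer one slice to drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. I will collect a baseline stack, apply 10 μM PD149163, and reimage every 15 minutes for an hour. Some vesicle-sized puncta will exist from the outset, so each slice is scored against its own first count.
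5. Between runs, I will rinse whatever touched antagonist with 70% ethanol and then water, and replace whatever touched agonist.

Untreated slices and slices left in antagonist should stay level or dip slightly, with stimulated slices pulling away by 15–30 minutes. If membranes look good but the response lags, I will wash out for longer.

The evidence is slim and peptide release is inferred, so my pilot will include agonist without pretreatment. I will be wary of potency, onset and low-dose measurements, which residual antagonist could skew. Any other receptor needs fresh validation. Delta opioid receptors, for example, need activity suppressed by ion substitution instead.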